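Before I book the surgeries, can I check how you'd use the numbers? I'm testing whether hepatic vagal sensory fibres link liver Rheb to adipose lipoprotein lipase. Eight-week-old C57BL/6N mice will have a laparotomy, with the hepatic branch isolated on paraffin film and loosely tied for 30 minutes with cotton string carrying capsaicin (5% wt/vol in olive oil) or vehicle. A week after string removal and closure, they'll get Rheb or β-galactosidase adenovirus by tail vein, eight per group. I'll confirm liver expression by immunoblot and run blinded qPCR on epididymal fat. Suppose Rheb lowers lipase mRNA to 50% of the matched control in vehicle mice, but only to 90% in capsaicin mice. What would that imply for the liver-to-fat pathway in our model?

I'll follow the capsaicin first. At 50 mg/mL it is concentrated enough that a leak could matter. From the string it can enter the nerve, stay in the oil, or escape into the peritoneum and blood. Being very lipophilic, most should stay in the oil and leave with the string after 30 minutes, while the film shields the neighbouring tissue. Roughly, a few microlitres hold 0.1 to 0.25 mg, and absorbing a tenth would give about 1 mg/kg or less, well below the tens of mg/kg used for systemic denervation. To explain the result through splanchnic fibres, escaped oil would have to disable most of a separate pathway in most mice. That seems unlikely without visible spillage.

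Next I'll follow the virus. It arrives a week later and enters hepatocytes from the blood, which doesn't require sensory nerves. Expression would have to fall substantially in capsaicin mice to erase most of the response, and the immunoblot will show that if both Rheb groups are run together.

Finally, the fat mRNA becomes a ratio. If capsaicin alone pushed lipase expression down to a floor, Rheb would appear ineffective. That requires a large baseline fall, which I don't expect and which the two β-galactosidase groups would reveal directly.

So I'd book the surgeries and test the virus-by-capsaicin interaction on the ΔCt values. Suppression shrinks from 50% to 10%, or from about 1 cycle to 0.15. With that interaction supported and liver Rheb comparable, I'd conclude that capsaicin-sensitive sensory fibres in the hepatic vagal branch are needed for most of Rheb's suppression of epididymal lipase mRNA. The remaining 10% could be noise, spared fibres or another route, so it doesn't establish a circulating signal. The outgoing pathway to fat and the effect on lipase activity would remain to be shown.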